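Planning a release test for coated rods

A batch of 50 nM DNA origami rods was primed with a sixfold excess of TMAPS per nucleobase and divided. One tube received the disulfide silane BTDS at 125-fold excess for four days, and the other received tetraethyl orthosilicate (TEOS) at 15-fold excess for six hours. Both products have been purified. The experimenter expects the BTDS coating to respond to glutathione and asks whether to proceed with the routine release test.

The two precursors went into separate tubes. A recipe can mislead when TEOS and BTDS share a reaction, because even a minor amount of TEOS may build a permanent network, probably by depositing first. Here BTDS had no such competitor, and it received the dose and time that its slow growth requires. The expectation is sound, and the test should go ahead as planned.

Incubate the rods for three hours with or without fresh 10 mM glutathione, then wash. Leave them in magnesium-free Tris-acetate-EDTA for at least three hours, using the TEOS batch and bare rods as controls, and run a gel. Read it in the ordinary way. If only bare rods and reduced BTDS rods break down, the coating is both protective and degradable. Some silica may remain after protection is lost.

Experience with these coatings is mixed across laboratories, so confirm the behavior of this particular design from its own lanes. Should unreduced BTDS rods break down as well, repeat the coating with more precursor and a longer reaction.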